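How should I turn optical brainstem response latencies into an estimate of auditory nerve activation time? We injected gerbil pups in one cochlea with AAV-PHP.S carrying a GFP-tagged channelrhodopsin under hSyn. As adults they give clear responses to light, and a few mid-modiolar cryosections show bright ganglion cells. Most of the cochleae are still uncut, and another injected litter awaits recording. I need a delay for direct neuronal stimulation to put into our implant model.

First establish which cells the light excites. Despite hSyn, expect most inner hair cells to carry the opsin after this kind of injection. They could drive the nerve through their synapses, adding a delay your model would wrongly assign to neurons. Your cryosections catch too few hair cells to exclude this.

Decalcify the remaining cochleae and slice them on a vibratome at about 220 µm, at right angles to the modiolus. This displays a long run of hair cells beside the neurons supplying them. Label GFP, calretinin (inner hair cells, plus some neurons) and parvalbumin (neurons), then clear and image each turn confocally. Count total and GFP-positive hair cells per 100 µm of row, using a cutoff two standard deviations above mean non-neural background. Count neurons per ganglion volume.

If hair cells are positive, ablate them with kanamycin in part of your next litter, confirm the loss, and compare responses. Thresholds and amplitudes may barely differ even when latencies do. The evidence here is limited, so base the delay on your own ablated ears.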